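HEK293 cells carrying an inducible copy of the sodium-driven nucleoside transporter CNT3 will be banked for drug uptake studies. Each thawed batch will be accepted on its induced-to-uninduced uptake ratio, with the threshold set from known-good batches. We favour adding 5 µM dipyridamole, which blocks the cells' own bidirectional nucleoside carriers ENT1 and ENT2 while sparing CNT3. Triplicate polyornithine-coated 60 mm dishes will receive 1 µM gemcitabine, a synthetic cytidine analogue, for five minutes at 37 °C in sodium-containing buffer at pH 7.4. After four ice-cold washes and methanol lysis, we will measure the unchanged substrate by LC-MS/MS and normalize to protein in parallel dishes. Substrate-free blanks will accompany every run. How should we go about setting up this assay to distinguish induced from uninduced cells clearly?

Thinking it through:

Dipyridamole is the first choice to examine, since it affects both sides of the ratio. Does it help? In uninduced cells, ENT1 and ENT2 provide the main route in for gemcitabine. In induced cells, they let out substrate that CNT3 has concentrated. Blocking them therefore lowers the denominator and protects the numerator. ENT2 is the less sensitive carrier, but 5 µM should inhibit most of its activity.

Could metabolism hide the uptake, given that only unchanged gemcitabine is measured? Cells phosphorylate and can deaminate it, so some will disappear from the measurement. However, the exposure lasts just five minutes, and overexpressed CNT3, driven by two sodium ions per nucleoside, should supply it faster than it is consumed. Metabolism should take at least as large a fraction of the trickle entering uninduced cells, preserving the contrast. Known-good batches will undergo the same losses when the threshold is set.

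Might the uninduced signal be too small to measure? A few million cells hold roughly five microlitres, so merely matching the outside concentration would give about five picomoles per dish. Even a few percent of that is around a hundred femtomoles, which is within reach of a sensitive LC-MS/MS method. Induced cells should contain far more, and the substrate-free blanks will reveal interfering peaks.

What about the washes? If fifty microlitres of dosing solution remained, it would carry fifty picomoles. Four washes, each diluting it about fiftyfold, would reduce that to far below a femtomole. The cold slows efflux, while polyornithine keeps the cells attached and makes protein from parallel dishes a reasonable normalizer.

None of these concerns looks large enough to blur the distinction, and I am fairly confident that induced cells will stand well above uninduced ones. Go ahead as planned, with 5 µM dipyridamole in both groups and the five-minute exposure to 1 µM gemcitabine, and set the acceptance threshold from your known-good batches.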